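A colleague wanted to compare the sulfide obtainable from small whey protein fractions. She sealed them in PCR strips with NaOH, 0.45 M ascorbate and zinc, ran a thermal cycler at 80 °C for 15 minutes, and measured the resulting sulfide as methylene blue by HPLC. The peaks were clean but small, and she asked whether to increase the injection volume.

The ascorbate in those hot NaOH tubes is what stands out. It cuts sulfide yield well before anything reaches the column, and a larger injection cannot restore that yield. She should omit it, since base liberates the sulfide unaided.

Each fraction needs only trisodium phosphate at 0.2 M, which varies less than NaOH, SDS at 0.12 M and zinc acetate near 40 mM, all added before sealing. She should extend the program to 45 minutes at 95 °C and confirm with an albumin time course that release levels off in unshaken strips.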